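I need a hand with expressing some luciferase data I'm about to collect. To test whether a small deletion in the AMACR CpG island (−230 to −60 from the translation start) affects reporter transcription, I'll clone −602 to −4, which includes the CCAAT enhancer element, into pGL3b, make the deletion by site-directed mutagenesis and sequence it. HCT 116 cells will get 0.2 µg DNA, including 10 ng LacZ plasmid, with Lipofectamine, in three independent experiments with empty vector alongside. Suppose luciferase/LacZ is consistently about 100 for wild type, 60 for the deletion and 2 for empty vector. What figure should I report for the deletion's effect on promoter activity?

I picture what the two plasmids experience. Both enter the same cells in the same lipid, reach the nucleus and are transcribed over the same interval. They differ only by a small deletion, so transfection stress and uptake should be similar, and LacZ corrects for well-to-well delivery. The empty vector gives only 2% of the wild-type signal, so background barely affects the comparison.

I do wonder whether a fragment of about 600 bp leaves out important upstream elements. It may, and the plasmid also lacks the native locus's chromatin and methylation. But both constructs share those omissions, and a signal fifty times background shows that the fragment works as a promoter. Distant elements could change the deletion's importance in the chromosome, but they cannot invalidate the comparison within this reporter, which is the question being asked.

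Then I follow the transcript. Because the insert runs to −4 from the translation start, it includes untranslated leader, and a deletion downstream of the transcription start could affect translation or RNA stability. To explain the whole result, it would have to cut protein output per transcript made by 40%. For a small deletion, that is less likely than an effect on transcription unless it changes an upstream start codon or strong structure. I would check its position, and measure reporter RNA if it lies in the leader.

Subtracting background gives (60 − 2)/(100 − 2), or 0.59. I would report that the deletion reduces promoter activity by about 40%, to about 60% of wild type, in the −602 to −4 reporter in HCT 116 cells. The background-corrected reduction is 41%. I would calculate that ratio within each experiment and give the mean and spread of the three.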